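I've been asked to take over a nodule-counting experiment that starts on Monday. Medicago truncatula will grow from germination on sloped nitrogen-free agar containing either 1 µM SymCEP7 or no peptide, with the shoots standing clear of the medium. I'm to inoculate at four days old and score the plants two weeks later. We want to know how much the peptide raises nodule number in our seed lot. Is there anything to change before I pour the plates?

These counts will come from plants that meet the peptide wherever they touch the agar. The roots lie along the slope and the shoots stay off it, so the difference between my two sets of plates will measure a root treatment.

That settles the concentration. I would have a problem if I were putting 1 µM SymCEP7 on the cotyledon petioles, where it reduces nodulation. That route calls for 10 pM to 10 nM, begun by inoculation, and shows nothing detectable at 100 nM. On roots, however, 1 µM is the dose that increases nodule number. Dropping to 10 nM in the agar would just lose the response I'm meant to measure.

The schedule is fine as well. Roots should start receiving peptide about 48 hours ahead of the rhizobia, and mine will have been on it since germination.

I'll pour the plates at 1 µM as written, inoculate on day four and count 14 days later. Then I'll report the difference in nodules per plant as our seed lot's response to root-supplied SymCEP7.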